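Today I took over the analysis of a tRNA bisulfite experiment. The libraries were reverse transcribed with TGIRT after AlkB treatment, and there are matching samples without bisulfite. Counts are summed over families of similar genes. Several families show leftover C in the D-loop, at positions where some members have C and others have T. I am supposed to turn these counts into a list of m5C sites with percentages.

My instinct is to divide out the T members, but they may be supplying the Cs. Modified D-loop uridine, probably acp3U, is untouched by AlkB, and TGIRT often makes it look like C. Dividing would boost that error.

I will first sort the AlkB-only reads by differences away from the site, then multiply the U members' share by their C-call rate. That is my background. A site makes the list only if retention is clearly higher, or holds up in separately identified C members. I will label the rest as likely uridine miscalls.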